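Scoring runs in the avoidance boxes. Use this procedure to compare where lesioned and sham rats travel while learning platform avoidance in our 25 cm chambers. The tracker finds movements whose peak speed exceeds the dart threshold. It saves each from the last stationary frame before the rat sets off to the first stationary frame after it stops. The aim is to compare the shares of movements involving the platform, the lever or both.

1. Note what a saved record spans. When a record holds only the frames above a speed threshold, adding 1 s on each side can change which group differences are detectable, so such records are labelled both ways. Ours run from rest to rest and already contain each movement's origin and destination.

2. Use the saved boundaries as they are. Extra track would bring in time when the rat was still or making another movement, and would add nothing about the ends of this one.

3. Label each record platform only, lever only, both or neither. Apply the same zone outlines to every animal so that the categories mean the same thing in both groups.

4. Read direction from the first and last frames, because these are the places where the rat actually started and stopped.

5. Work out the category shares for each rat, so that very active animals do not dominate the result.

6. Compare lesioned and sham rats on those shares. Report this single analysis, and state the rest-to-rest definition in the methods.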